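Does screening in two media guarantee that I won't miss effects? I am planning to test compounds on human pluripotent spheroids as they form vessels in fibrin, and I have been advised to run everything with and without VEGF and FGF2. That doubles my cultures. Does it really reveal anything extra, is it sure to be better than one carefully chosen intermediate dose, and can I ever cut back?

Yes, it reveals effects that either medium alone hides. That is established for one human line, though yours may differ. Despite similar controls, DAPT prevents evident vessels with the factors and only thins and shortens them without. Basal medium misses 8Br-cAMP's endothelial sheets, while supplemented medium understates vessel loss with LDN-193189.

It doesn't promise to catch everything, and whether it beats a single titrated dose is an open question. You could include that dose in a pilot to find out for your compounds.

You can cut back after checking. Run 20 µM DAPT, 100 µM 8Br-cAMP, 250 nM LDN-193189 and several of your own compounds with and without 50 ng/ml VEGF plus 20 ng/ml FGF2. Use at least three gels per condition, scoring sheets and rounded cells as well as vessels. Compare each with its own medium's vehicle controls, which must form networks. If any effect differs between media across two differentiations, keep both. If there are clear effects and all match, one medium is reasonable for similar compounds.

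Budget for both now, and drop one only if your pilot passes that test.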